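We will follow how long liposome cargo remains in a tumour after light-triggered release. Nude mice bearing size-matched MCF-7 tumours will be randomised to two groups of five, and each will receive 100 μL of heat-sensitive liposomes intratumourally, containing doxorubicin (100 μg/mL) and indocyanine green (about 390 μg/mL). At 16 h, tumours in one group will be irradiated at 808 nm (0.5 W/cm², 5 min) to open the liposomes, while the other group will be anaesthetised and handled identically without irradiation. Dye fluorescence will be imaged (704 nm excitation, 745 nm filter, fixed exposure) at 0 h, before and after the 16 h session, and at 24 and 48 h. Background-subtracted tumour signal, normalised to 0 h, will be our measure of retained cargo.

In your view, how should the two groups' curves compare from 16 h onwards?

The obvious expectation is that the curves match until 16 h, after which the irradiated tumours dim faster because released cargo clears.

However, the reporter is also the molecule absorbing the laser. Five minutes at 0.5 W/cm² delivers 150 J/cm² near indocyanine green's absorption peak, ample to degrade a substantial share of this photolabile dye. Only one group receives that exposure, and the loss mimics clearance. Release may also relieve self-quenching and brighten the surviving dye. A step across the session would therefore mostly reflect dye chemistry, since little can clear in minutes, and it carries through to 24 and 48 h.

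The irradiated curve will probably finish lower, but the gap cannot be read as lost cargo, and doxorubicin could remain while the dye disappears. Irradiate liposomes in a sealed tube and compare detergent-lysed signals with unirradiated ones to gauge bleaching. Renormalising to the post-session image helps, but to establish retention you need to measure extracted tumour doxorubicin by HPLC in additional timed cohorts.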